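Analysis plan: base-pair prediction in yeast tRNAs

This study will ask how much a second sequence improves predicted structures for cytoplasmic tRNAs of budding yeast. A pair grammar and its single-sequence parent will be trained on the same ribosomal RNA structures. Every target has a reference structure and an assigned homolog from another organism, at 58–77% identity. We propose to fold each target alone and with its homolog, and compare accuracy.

Each pairwise prediction comes from aligning and folding two sequences together, so the outcome depends on the partner as well as the target. When the partner is the same tRNA over again, an rRNA-trained grammar adds surplus pairs and loses positive predictive value (PPV). Our partners are all 58–77% identical to their targets, which is the moderate divergence that suits pairwise folding. The standard comparison therefore applies without an added control.

We will take the most probable parse from each grammar and score the yeast sequence only. Counts will be combined across targets. Sensitivity will be the number of correctly predicted pairs over the number in the references, and PPV will be that same numerator over all pairs predicted. The two will be presented separately for each grammar, along with the differences between grammars. We anticipate an improvement on the order of 20 percentage points in each.

All targets will be folded with their assigned homologs as proposed.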